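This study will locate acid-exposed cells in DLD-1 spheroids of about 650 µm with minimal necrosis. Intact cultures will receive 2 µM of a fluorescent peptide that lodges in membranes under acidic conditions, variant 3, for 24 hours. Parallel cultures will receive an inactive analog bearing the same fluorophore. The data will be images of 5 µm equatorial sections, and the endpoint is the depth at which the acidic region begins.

We will plot background-subtracted intensity in 20 µm bins without fitting an inward decay, because retention of inserted pH-low insertion peptide (pHLIP) should outweigh limited penetration by 24 hours. We anticipate a moderate nonspecific rim, a minimum near 50-100 µm, and a much stronger core. The endpoint will be the depth beyond that minimum where pHLIP rises and the analog does not. Rim labeling shared by both will count as adsorption. Since this expectation rests on a single colorectal line, we will confirm the zones in each profile.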